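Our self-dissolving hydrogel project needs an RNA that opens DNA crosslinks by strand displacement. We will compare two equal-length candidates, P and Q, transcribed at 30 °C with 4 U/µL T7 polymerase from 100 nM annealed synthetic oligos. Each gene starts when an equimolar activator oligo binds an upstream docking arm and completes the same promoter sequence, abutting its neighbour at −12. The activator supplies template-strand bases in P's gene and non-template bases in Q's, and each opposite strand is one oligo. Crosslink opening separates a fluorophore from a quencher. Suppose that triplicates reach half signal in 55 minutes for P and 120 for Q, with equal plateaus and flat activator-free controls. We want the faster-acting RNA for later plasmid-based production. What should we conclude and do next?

P reaches half signal about twice as soon, and I am tempted to call it the better RNA. But that clock includes making the RNA as well as opening the crosslink, and we have not measured how fast either transcript accumulates. Do I have grounds to assume equal supply?

The polymerase, temperature, gene concentration and transcript length all match. The promoter sequence matches too, but the physical promoter does not. Where the activator abuts its neighbour there is an unsealed nick, which lies in the template strand for P and in the non-template strand for Q. From what I know of T7 polymerase, −12 is within the duplex region it recognises, and its contacts with the two strands are unequal. One nick could therefore weaken binding or initiation more than the other. I cannot confidently predict the size or direction of that effect, but a severalfold difference in output seems plausible, and could let an inferior RNA finish first.

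Do the other results exclude this? Equal plateaus argue against Q being unable to open some crosslinks, but any two RNAs that eventually exhaust the same crosslinks would give that result. Flat controls dispose of appreciable leak without telling me anything about activated output. Triplicates guard against a pipetting accident, while faithfully repeating any difference built into the genes.

P could certainly have a more accessible toehold or less obstructive folding. Still, nothing here favours that account over faster transcription. The distinction matters because a plasmid has an intact promoter, so any advantage from nick placement would disappear in production.

I conclude only that P's whole construct is faster in this assay, and I am confident that the RNAs remain unranked. I will transcribe both from fully duplex, unnicked templates, purify and quantify the full-length products, and add them at equal concentrations to the same crosslink preparation at 30 °C in the same buffer. Whichever opens the crosslinks faster in that comparison goes into the plasmid.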